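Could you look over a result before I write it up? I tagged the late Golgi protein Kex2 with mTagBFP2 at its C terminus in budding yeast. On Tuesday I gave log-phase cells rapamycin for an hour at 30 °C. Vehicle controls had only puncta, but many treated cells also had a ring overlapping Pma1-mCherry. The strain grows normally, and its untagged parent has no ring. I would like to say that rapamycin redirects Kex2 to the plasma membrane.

Many mTagBFP2 fusions to internal yeast proteins appear at the plasma membrane spuriously, and one strain can do so in one experiment and look normal in the next. Tuesday's difference could therefore be unrelated to rapamycin. An artifactual ring would also overlap Pma1 and be missing from the parent, and healthy growth does not establish correct localization.

1. Build Kex2-GFP with the same promoter, linker, terminus and copy number. This step matters most.
2. Image the blue and green strains side by side, with rapamycin and with vehicle, on at least three separate days.
3. Record the fraction of cells with rings in all four groups, keeping the days separate so that an erratic signal stays visible.
4. Claim redirection only if rapamycin reproducibly brings out rings with GFP too. If they occur only in blue, report a probable tag artifact.

Your ring could be real, since the evidence about this tag is qualitative, comes from one laboratory and does not cover stressed cells. For now, describe it as a possible tag effect and leave trafficking claims out of the draft.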